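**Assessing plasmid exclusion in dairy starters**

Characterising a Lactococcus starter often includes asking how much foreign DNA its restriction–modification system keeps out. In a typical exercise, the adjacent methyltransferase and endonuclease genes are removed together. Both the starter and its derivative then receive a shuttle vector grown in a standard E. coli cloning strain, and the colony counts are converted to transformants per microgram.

Comparing these counts isolates restriction only if all other barriers are equal. Methylation also regulates genes, however, and its loss can switch on a Type IV nuclease, which cuts methylated DNA. The derivative may then reject the vector for a new reason, making a strong system look weak. The frequency of this effect is unknown, so check for it as follows.

1. Construct a strain with an inactive endonuclease and an intact methyltransferase. This is the essential comparator.
2. Isolate vector from E. coli, the starter and the two-gene deletion. Transform all three lactococcal strains with each preparation, in replicate.
3. For unprotected vector, calculate fold restriction = efficiency in the endonuclease mutant ÷ efficiency in the starter. Obtain intervals from log efficiencies. Starter-derived vector should give approximately one.
4. Examine the two-gene deletion separately. A strong preference for its own vector over the starter's suggests methylation-dependent restriction.
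5. Supply that strain with the methyltransferase during growth for electroporation. Relative to an empty-vector control, renewed repression should help methylated DNA and leave self-derived DNA unaffected.

If the two mutants match for every source, the simpler comparison was sufficient.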